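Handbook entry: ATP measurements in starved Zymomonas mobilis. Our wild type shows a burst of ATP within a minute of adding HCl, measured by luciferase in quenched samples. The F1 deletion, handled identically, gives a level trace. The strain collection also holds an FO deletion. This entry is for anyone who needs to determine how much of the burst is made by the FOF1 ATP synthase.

The level trace comes from a starved mutant that nobody has shown can make ATP at all. An F1 deletion can also lose substrate-level ATP production, while a metabolically competent FO deletion can still respond to acid. Subtracting the F1 trace may therefore overcredit the synthase. The evidence is limited and neither behavior is explained, so test each batch.

1. Use wild type and both deletions. Confirm that the mutants retain no wild-type allele, because Zymomonas is polyploid.
2. Grow all three near pH 6 with matched aeration, because the mutants are acid-sensitive and need oxygen.
3. Deplete reserves for about three hours at 30 °C in 100 mM potassium phosphate, pH 6.9, with 2 mM magnesium sulfate.
4. Transfer to 10 mM phosphate so that the pH shifts readily, and titrate the HCl needed for a 3.5-unit drop.
5. **Split every batch into acid, mock and 5 mM glucose treatments.** Glucose yields ATP without the synthase, so it tests something that sequencing and viable counts cannot.
6. Calculate R(t) = [ATP(t) − ATP(0)]pulse − [ATP(t) − ATP(0)]mock. Report absolute ATP per biomass alongside fold changes, since baselines may differ.
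7. **Read the glucose results first.** Do not subtract a mutant that falls well below wild type, because its flat acid trace is inconclusive.
8. For a mutant that responds normally, calculate R(wild type) − R(mutant) after acid. This provisionally estimates ATP requiring intact synthase. Report its residual rise as unexplained. If neither qualifies, give no share.
9. Cross-check ATP hydrolysis in washed membranes, including wild type treated for 30 minutes with 100 µM DCCD to inhibit FO. Expect almost no activity without F1, and roughly half without FO or with DCCD. Remaining hydrolysis indicates active F1 but does not demonstrate synthesis.

These pulses cannot establish oxidative phosphorylation during growth.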